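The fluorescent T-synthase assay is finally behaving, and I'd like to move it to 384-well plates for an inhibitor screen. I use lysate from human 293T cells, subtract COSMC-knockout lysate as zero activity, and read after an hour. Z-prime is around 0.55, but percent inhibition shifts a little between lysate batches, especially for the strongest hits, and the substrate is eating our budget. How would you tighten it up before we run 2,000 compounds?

I'd change your zero first. Your COSMC-knockout lysate may retain a little T-synthase activity, since COSMC2 appears to act as a weak backup chaperone in 293 cells. It also has its own background fluorescence, and an error in that baseline matters most for the strongest hits. Use the same parental lysate without UDP-Gal instead. To check, run a time course of both lysates with and without donor. A donor-dependent rise in the knockout means you've been subtracting real activity, which can push inhibition above 100%. C1GALT1-knockout lysate is better if you want a genetic zero.

Then make one pooled lysate for the whole screen and follow-up, and freeze single-use aliquots at -80°C. Choose an amount that stays linear for the hour and consumes under 10 to 15% of the substrate. Confirm that doubling the O-glycosidase doesn't raise the signal, since limiting coupling enzyme also distorts inhibition between batches.

Save substrate by dropping to 10 µL in black, low-volume plates, sealed and briefly spun. Measure the apparent Km for both GalNAc-4MU and UDP-Gal and work near those values if the signal allows, which also helps you find competitive inhibitors. Keep a stop at about pH 10 for maximum fluorescence, leaving room for it in the well. At 10 µL and 200 µM acceptor, for example, 3,000 wells need only about 2.3 mg before dead volume.

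Screen once at 10 µM with matched DMSO at 1% or less. With 32 vehicle and 32 no-donor wells per plate, the library fits on seven plates. A Z-prime of 0.55 is usable but leaves little margin, so first run control plates on two days, looking for edge effects and values consistently above 0.5. If it slips, go back up to 20 µL.

Read each plate before starting the reaction to flag fluorescent compounds. Retest hits in triplicate, then counterscreen against free 4-MU for quenching and against O-glycosidase with preformed core 1 substrate. Take the survivors into dose-response curves, ideally confirming with purified enzyme and an independent readout.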